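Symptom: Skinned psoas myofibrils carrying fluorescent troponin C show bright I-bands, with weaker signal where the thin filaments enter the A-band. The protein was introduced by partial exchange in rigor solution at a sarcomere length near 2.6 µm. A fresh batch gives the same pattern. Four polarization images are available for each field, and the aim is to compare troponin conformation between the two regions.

Likely cause: Rigor exchange favors sites outside overlap, probably because they are easier to reach. Troponin C therefore concentrates in the I-band, and myosin regulatory light chain near the thick filament's center. Brightness alone cannot report conformation.

Remedy: Fit a separate label density for each region, allowing for microscope blur. Compare regions by the intensity-normalized orientation parameter P2 from your polarization images, weighting the blur by those densities.

Check: Reports of this bias vary, so image your own relaxed myofibrils. Uneven brightness with flat P2 points to uneven labeling.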